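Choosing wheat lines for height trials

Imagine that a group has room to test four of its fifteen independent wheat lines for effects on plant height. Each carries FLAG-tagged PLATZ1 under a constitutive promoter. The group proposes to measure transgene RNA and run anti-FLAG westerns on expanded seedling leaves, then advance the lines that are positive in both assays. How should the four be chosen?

Establish which tissue shows the protein before ranking any line. With an HA tag, PLATZ1 gives no band in expanded seedling leaves rich in its transcript, in part through destruction by the proteasome. It is detectable in untreated apices with their nodes and in young stems, where it is perhaps longer-lived. A FLAG fusion could well share this behavior, in which case a leaf screen would reject productive lines.

From one transcript-positive line, dissect apices with their unelongated nodes at the four-leaf stage (Waddington 3), or cut stems as elongation begins. Run these beside expanded leaves at equal total protein, adding equivalent nontransgenic samples and a FLAG-positive control. Look near 32 kDa, allowing for the different tag.

Where leaves contain transcript but show no band, expose protoplasts from them to 50 µM MG132 or to DMSO alone, and sample at zero, two and four hours. An inhibitor-dependent band shows that the line makes protein.

Finally, blot all fifteen lines at one stage in a tissue that worked, and send four with clear, specific bands to the height trials.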